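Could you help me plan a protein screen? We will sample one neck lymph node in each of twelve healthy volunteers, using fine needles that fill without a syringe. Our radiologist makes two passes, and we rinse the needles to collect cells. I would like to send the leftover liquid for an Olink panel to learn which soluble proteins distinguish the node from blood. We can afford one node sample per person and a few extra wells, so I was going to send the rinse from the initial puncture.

These samples begin as a few microliters inside a needle, which rinsing dilutes roughly a hundredfold. A poor fill therefore pushes many proteins below detection. The initial puncture looks cleaner, but it tends to recover less protein and vary more between people, so send the first flush of the second pass.

1. Enter the same node twice with fresh 23G needles. Flush each four times with 1 mL of ice-cold PBS into separate tubes.
2. Spin at 400 g for five minutes and freeze the supernatants individually at −80°C. Pool only the cells, since later flushes dilute the protein.
3. Note redness without excluding tubes for it.
4. Spend spare wells on matched controls. Fill an identical needle with the donor's finger-prick blood, flush with 1 mL of PBS, and process identically.
5. With one detection rule, count proteins present in the aspirate but undetected in its control. These suggest enrichment, though not necessarily local secretion.

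Evidence for the second pass is limited. If possible, pilot both first flushes, comparing that count, overall abundance, and correlation between donors.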